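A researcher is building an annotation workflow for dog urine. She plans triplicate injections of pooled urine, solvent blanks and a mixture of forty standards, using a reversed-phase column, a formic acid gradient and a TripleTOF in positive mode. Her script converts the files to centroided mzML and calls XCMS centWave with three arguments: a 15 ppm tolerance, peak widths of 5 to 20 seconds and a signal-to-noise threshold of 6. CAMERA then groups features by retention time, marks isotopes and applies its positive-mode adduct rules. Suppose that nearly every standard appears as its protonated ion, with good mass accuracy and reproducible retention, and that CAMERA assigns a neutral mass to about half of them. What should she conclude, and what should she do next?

Recovering nearly every standard with accurate mass and stable retention shows that the chromatography, calibration and conversion are working. It also argues against a seriously wrong mass tolerance or peak width range. It says less about weak signals, because the protonated ion is often the strongest that a compound produces.

That distinction matters because CAMERA needs at least two related ions, such as protonated and sodiated forms, to infer a neutral mass. A lone protonated ion remains unassigned however well it is measured. Formic acid favours protonation, so an assignment rate of one half could simply reflect the chemistry. Missing adduct rules are an unlikely explanation, since the common positive ions are covered. Grouping by retention time can merge coeluting compounds, but that should be a greater problem in urine than among forty standards, and would tend to produce false assignments.

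The partners could also have been recorded and then discarded. Setting only three arguments leaves centWave's prefilter at its default, which requires three scans with an intensity of at least 100. Centroided TripleTOF intensities can be numerically low, so real adduct and isotope peaks may fail this test before the signal-to-noise threshold is ever applied. The output would then look just as described, and the losses would probably be worse for dilute urinary metabolites. Whether this is happening depends on the intensity scale of her files, which the summary does not reveal.

She should conclude that detection of the main ions works, while the cause of the annotation gap remains open. Before processing the urine, she should extract sodium, ammonium and potassium adduct traces for the unassigned standards from the existing mzML files. If clear coeluting peaks are missing from the feature table, she should lower the prefilter intensity to just above the observed noise and rerun. If no partners exist, the workflow can stand, with lone ions retained as provisionally protonated.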